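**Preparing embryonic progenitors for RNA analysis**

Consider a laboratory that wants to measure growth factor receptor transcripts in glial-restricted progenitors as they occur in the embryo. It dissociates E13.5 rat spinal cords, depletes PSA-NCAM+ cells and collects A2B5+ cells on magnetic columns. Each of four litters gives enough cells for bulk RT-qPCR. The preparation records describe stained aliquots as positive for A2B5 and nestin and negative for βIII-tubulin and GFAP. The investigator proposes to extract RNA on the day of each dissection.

Same-day extraction misleads when neurons carry the surface markers used for selection. This happens in embryonic rat dorsal telencephalon, where roughly three quarters or more of A2B5+/PSA-NCAM− cells are postmitotic neurons. Repeating the sort cannot remove them, and such preparations need about a week in defined bFGF medium on fibronectin/laminin, with two passages.

Here the cells come from spinal cord, and the fresh isolates are negative for βIII-tubulin. There is no neuronal population to remove, so the investigator should proceed as proposed.

1. Dissect and dissociate the cords, treating each litter as a separate biological replicate. Keep handling times similar, because handling itself can alter expression.
2. Remove the PSA-NCAM+ cells, then select A2B5+ cells from the remainder, keeping the suspension cold.
3. Count the cells and reserve a small aliquot for the routine stains. Finding no βIII-tubulin+ cells among 300 places neuronal contamination below about 1% with 95% confidence. Unsorted cells provide a positive control for the antibody.
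4. Pellet the rest, rinse them and lyse them immediately.
5. Extract the RNA, treat it with DNase, and check its quantity and integrity.
6. Reverse-transcribe equal amounts and run qPCR with validated primers, including controls without template and without reverse transcriptase.
7. Normalize to stable reference genes, and report the variation among litters.

A week of selective growth would bring no useful gain in purity to these samples. It would also expose the cells to a growth factor and an artificial substrate, either of which might change the receptor transcripts being measured. Freshly sorted cells are the appropriate material for this question about the embryo.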